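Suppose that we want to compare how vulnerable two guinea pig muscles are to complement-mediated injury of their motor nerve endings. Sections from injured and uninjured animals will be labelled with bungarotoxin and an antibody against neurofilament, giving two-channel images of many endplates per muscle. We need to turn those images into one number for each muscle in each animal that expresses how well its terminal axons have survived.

Start with three kinds of terminal: normal, fragmented and absent, in proportions n, f and a. If their average background-corrected signals are S, rS and zero, then

mean signal = S × (n + rf).

When injury clears the stain, f is small and signal tracks n. When injury produces fragments and r is near one, signal tracks n + f, so fragmentation goes unseen. Counting n directly removes the dependence on r.

Software can miss protection in six-hour diaphragm from mice with neuron-only complex gangliosides given anti-GM1 and complement. A high r is the probable explanation, though staining variability, thresholds or small groups could be concealing a real loss. In guinea pigs, the problem needs checking.

Process injured and uninjured tissue together, image below saturation, and sort terminals blind into the three kinds. Revise the preparation or criteria if uninjured terminals often appear broken. Keep the software if it clearly separates both damaged kinds from normal on those same terminals. If many fragments read as normal, fix your criteria, select endplates by bungarotoxin, count only distinct, continuous terminals as normal while blinded, and compare 100 × n with animals as replicates.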